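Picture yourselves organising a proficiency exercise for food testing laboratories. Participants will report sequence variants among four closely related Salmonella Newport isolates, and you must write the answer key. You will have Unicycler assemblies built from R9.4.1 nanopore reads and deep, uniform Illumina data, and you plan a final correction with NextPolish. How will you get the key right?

A rushed key would penalise correct answers, because NextPolish alone leaves a few dozen errors in such Newport genomes. You get down to a handful by first running medaka, a polisher that uses the long reads. Now, medaka by itself drives the count up to a couple of thousand, which tempts people to skip it. But NextPolish repairs that damage, and only the final sequence goes into your key. So run one medaka round, matched to your basecaller, then four NextPolish rounds, and set questions only on reliably resolved regions.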